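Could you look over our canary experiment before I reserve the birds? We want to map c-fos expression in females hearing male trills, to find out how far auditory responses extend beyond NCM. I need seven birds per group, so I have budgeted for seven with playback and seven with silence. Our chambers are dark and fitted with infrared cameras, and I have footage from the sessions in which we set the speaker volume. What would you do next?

I would revise the budget, because you need seven motionless listeners. Playback can make birds hop in darkness, and movement induces activity genes in the forebrain, so your present design could label movement areas auditory.

1. Use your footage, or a pilot at the final volume, to estimate the fraction p that stays awake, silent and still. Reserve about 7/p birds for playback, which is fourteen if half qualify. Losing half or more is only a thinly supported guide from zebra finches. Estimate control losses too.

2. Have someone unaware of treatment tally hops, steps and wing movements for each session and the hour before it.

3. Before seeing sections, set a stillness limit from resting controls. Let it decide admission to the main comparison in both groups, and report the exclusions, since you may be selecting less responsive females.

4. Process the active birds separately. Signal found only in them is movement-associated.

5. Call a region hearing-responsive when still listeners exceed still controls. If the anterior striatum or cerebellar lobule VI is induced in a supposedly still female, rewatch her footage.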